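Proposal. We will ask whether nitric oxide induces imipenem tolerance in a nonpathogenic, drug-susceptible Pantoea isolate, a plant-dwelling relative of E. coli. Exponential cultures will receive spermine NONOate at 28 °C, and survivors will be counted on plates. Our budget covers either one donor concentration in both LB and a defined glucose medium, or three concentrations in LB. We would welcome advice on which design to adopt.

Review. The dose series would rest a verdict about the organism on a single favourable state. Where a factor becomes limiting only under pressure, even a thorough study without that pressure can come back empty. Neurophysiologists meet this with a peptide that frees sodium channels from their anchor. It lowers conductance in sensitized neurons but not resting ones, probably because anchoring matters when extra channels reach the surface.

LB could be your resting state. It appears to let E. coli sustain its proton motive force while nitric oxide inhibits respiration, leaving the cells open to killing. Your isolate can also ferment, so I suspect that you could miss real tolerance, although that needs testing.

Please fund the two-medium design. In E. coli, the medium can decide whether one dose protects hardly at all or saves most of the culture. Use minimal salts with 0.4% glucose, match density and aeration, and verify killing by imipenem alone in each medium. Start at 750 µM donor, with about 50 µM of the uncoupler CCCP as a positive control, adjusting both to be nonlethal. Before accepting any negative, measure membrane potential with DiSC3(5) at 15 minutes, to learn whether nitric oxide substantially depolarized the cells.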